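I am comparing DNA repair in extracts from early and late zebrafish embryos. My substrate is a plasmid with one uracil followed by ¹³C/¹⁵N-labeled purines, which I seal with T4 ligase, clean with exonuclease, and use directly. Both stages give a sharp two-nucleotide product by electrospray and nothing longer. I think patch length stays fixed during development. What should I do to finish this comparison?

Using the plasmid directly after sealing means that both stages received relaxed DNA. In Xenopus egg extract, relaxed circles give almost exclusively short patches, whereas supercoiled ones give mainly longer tracts. Your matching results could therefore conceal a developmental difference. Support for this effect is thin, and human extract seems less sensitive, so test it in zebrafish.

Give one portion of plasmid gyrase and ATP at 37°C for roughly three hours, and carry another through without enzyme. Recover each by phenol extraction and precipitation. Check topology on a gel lacking intercalator.

Run both forms with both stages, leaving the lesion intact. Begin around 150 nM DNA and 1.5 µg/µl protein, follow repair to completion, and include a second protein concentration. Assign products using +14 Da for U becoming T and about −15 Da per heavy purine lost, then express each peak as a fraction of all repair products.

Also prepare an upstream-labeled substrate and one with different downstream GC content, since your present design misses 5′ excision and sequence effects. Compare stages within each condition.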